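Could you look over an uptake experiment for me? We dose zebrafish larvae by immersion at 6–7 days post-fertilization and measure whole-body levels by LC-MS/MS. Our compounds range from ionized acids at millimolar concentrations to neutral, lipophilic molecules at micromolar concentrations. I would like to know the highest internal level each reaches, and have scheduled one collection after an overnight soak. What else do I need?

The most important addition is earlier sampling. At this age the liver and kidneys function, and neither uptake nor elimination has to remain steady, so morning may come well after the peak. With valproate, for instance, allow for a few percent of the bath at one hour and only a third of that overnight. The evidence covers few compounds and varies among labs, so pilot each of yours as follows.

1. Harvest at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h. Use at least six larvae per tube and three experimental days.
2. Prepare for weak signals at both ends. Start matrix calibration near 0.1% of the bath, extending to 10% for valproate-like acids and past 100% for lipophilic molecules.
3. Give every sample 15 seconds in 1% bovine serum albumin, and measure carryover in larvae that were merely dipped and washed.
4. Report the highest observed concentration and its time. Use a plateau model only where the measurements flatten.
5. Before attributing any drop to metabolism, check the final bath concentration and pH, assess health and search for metabolites.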